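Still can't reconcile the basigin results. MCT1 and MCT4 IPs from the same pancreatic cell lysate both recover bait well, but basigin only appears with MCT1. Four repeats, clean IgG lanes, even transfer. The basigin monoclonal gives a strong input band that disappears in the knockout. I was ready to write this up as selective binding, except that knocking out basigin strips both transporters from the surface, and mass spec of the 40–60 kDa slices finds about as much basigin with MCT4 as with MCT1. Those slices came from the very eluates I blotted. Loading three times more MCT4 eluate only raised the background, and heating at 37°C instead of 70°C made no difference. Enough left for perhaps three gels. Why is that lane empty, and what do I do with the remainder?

Most likely MCT4 carries a form of basigin that your monoclonal can't see, possibly because glycosylation or another modification alters the epitope. A knockout-validated input band shows specificity, but not that the antibody detects every pool. The mass spec and knockout both support association, so don't claim selective binding.

Use the first gel for both eluates, IgG, and wild-type and knockout inputs, probing with an antibody to basigin's cytoplasmic tail, away from the glycans. A conformation-specific secondary will limit heavy chain background. A band with MCT4 but not IgG settles it. Score future pull-downs with both antibodies.

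On the second, run both eluates with and without PNGase F and use your monoclonal. A band appearing near 28 kDa with MCT4 implicates N-glycans. If it stays blank, search your spectra for isoform differences or modified peptides around the epitope.

Save the last portion to repeat whichever works, or for targeted mass spec if neither does.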